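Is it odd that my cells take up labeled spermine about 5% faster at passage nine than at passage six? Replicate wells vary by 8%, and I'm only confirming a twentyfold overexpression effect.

No, that isn't odd. A 5% difference is smaller than your 8% scatter between wells, and small changes in confluence, probe dilution or timing can easily produce it from one day to the next. It has no bearing on a twentyfold effect, so carry on with both passages. Compare the overexpressing cells with controls run on the same day, and report the fold change across about three independent experiments.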